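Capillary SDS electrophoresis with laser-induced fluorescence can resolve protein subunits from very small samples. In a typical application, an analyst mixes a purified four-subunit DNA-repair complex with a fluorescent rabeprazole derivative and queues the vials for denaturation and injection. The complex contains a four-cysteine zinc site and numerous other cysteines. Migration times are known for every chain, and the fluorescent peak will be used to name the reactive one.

A capillary reports the label's position at separation, which may differ from where it first attached. While vials wait, free thiols can attack the probe's disulfide bond, shrinking the true peak and creating others. A final quench cannot reverse this.

Treat the complex with fresh N-ethylmaleimide (NEM) for 10 minutes at room temperature and pH 7.5, without reductants or chelators. Leave the NEM in, add probe to 1 µM, and denature in non-reducing SDS buffer after 2.5 minutes. Time each vial separately and inject promptly. Zinc-bound cysteines largely withstand NEM yet accept the probe, and the remaining NEM catches ligands freed as zinc departs.

The supporting evidence is qualitative and comes from gels, so test 0, 1, 10 and 50 mM NEM on the instrument. Select the least that gives a clean, selective peak, and verify that reduction removes it. Recheck migration times with alkylated standards. Excess NEM destroys some sites, so peak area does not measure occupancy. Avoid pretreatment if the target is a free cysteine or a readily alkylated zinc site.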